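How often does "negative" just mean "not yet"? I have been reading about typing the cattle bacterium *Campylobacter fetus* by whether it makes hydrogen sulfide, which blackens a test strip. Sluggish producers leave the strip white at the customary three days and get the wrong label. Most show themselves by day five.

Then there is oestradiol, which can seem harmless to the chromosomes of cultured human cells after one day's exposure, although two days reveal damage. Possibly the stalled cells need longer to divide in its presence. Both tests stop on a schedule that suits quicker responders.

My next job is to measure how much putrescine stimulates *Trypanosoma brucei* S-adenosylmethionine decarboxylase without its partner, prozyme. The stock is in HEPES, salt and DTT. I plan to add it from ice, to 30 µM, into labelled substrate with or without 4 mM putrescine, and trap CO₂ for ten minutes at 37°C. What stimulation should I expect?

I have a deadline too, since the enzyme first meets putrescine as the clock starts, and any response that develops later goes uncounted. My acid quench is the three-day strip reading, or the early oestradiol washout. Plenty of activator doesn't guarantee speed, and this enzyme reportedly reaches full stimulation after two warm hours, for reasons unproven. So I should expect too low a ratio, though I can't say by how much.

Unlike the strip, my assay can't simply be read later, because it would average slow and fast phases. The waiting has to come first. I'll incubate capped enzyme for two hours at 37°C, one arm with 4 mM putrescine and one with buffer, which reportedly leaves basal activity unchanged. Then I'll start with prewarmed substrate, keeping putrescine constant. On titrating substrate that way, I expect kcat/Km to rise roughly 20-fold.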